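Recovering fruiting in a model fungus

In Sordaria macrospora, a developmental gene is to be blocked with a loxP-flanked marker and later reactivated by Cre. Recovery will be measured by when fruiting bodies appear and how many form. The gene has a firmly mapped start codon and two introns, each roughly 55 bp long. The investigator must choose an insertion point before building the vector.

Insert the cassette about 7 bp upstream of the start codon, removing no native sequence and ensuring that the leftover loxP adds no start codon. Either this position or an intron can turn the gene off. After excision, however, the 34 bp remnant can markedly impair a gene from within a short intron, even with splice signals preserved, whereas upstream it can be almost harmless. Data are sparse and laboratories disagree, so verify that the insertion blocks fruiting and that several PCR-confirmed excisants match wild type in timing and yield.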